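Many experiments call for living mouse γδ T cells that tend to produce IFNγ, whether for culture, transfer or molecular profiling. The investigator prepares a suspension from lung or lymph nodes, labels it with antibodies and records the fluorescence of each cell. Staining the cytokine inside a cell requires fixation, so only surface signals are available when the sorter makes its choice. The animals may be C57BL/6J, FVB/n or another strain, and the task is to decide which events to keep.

Fluorescence reports antibody binding. It predicts function only through an association, which can depend on strain. NK1.1 favors CD27⁺, IFNγ-biased cells in C57BL/6J, yet favors CD27⁻, IL-17-biased cells, notably lung Vγ6⁺ cells, in FVB/n. Identical gates can therefore enrich opposite subsets.

CD27 keeps its direction in both strains. It follows that an FVB/n sort should retain every CD27⁺ γδ cell, since also demanding NK1.1 sacrifices yield without demonstrated benefit.

Evidence is sparse and other backgrounds need testing, so plot NK1.1 against CD27 locally and confirm enrichment by cytokine staining after stimulation.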